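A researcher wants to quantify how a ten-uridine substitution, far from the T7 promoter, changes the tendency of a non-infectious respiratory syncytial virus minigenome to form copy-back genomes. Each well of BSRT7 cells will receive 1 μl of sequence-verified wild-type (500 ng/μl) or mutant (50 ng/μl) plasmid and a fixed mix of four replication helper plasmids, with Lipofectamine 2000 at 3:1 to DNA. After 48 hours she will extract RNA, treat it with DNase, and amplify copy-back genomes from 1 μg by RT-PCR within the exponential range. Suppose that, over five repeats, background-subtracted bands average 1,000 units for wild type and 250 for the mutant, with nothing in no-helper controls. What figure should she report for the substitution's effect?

The bands suggest that the substitution reduces copy-back formation by 75%. That requires comparable amounts of template, however. Ten substituted bases far from the promoter should barely affect plasmid uptake, but the wells received 500 ng of wild type and only 50 ng of mutant. This tenfold shortfall could by itself explain a fourfold weaker band, or even conceal an increase. Equal total RNA does not correct it, because that RNA is mostly cellular. Nor can she divide by dose, since replication need not scale linearly.

She should report no effect size from these data, and repeat with equal plasmid masses, expressing copy-back signal relative to full-length minigenome RNA.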